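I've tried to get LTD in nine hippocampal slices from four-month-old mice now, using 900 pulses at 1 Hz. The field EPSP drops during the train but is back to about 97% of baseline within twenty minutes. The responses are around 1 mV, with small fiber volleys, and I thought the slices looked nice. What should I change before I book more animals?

Change the induction protocol first. A single 1 Hz train works well in juvenile mice but often gives only transient depression at four months, so your result is typical and your slices are probably fine.

I'd try 900 pairs of pulses, 50 ms apart, at 1 Hz. Use 2.5 mM calcium and 1.3 mM magnesium at 30 to 32 °C, and set the stimulus to about half the maximal slope. Record a stable baseline for 20 to 30 minutes and follow for an hour. A lasting depression of 10 to 20% would be a good result.

If that fails, work through these in order:

- Start the train five to seven hours after dissection. In adult rat slices, 1 Hz LTD can take hours to emerge even when baselines look good. The timing may differ in mice, so check whether your nine were mostly early recordings, and compare early and late slices from one animal.
- Raise calcium to 4 mM with 2 mM magnesium, starting before the baseline, to increase calcium entry during the train.
- Try three 10-minute trains at 2 Hz, separated by 10 minutes, since older mice often need repeated induction.

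Before booking a cohort, pilot these on two adults, comparing protocols in slices from the same mouse, alternating their order and logging time since dissection. Also run your original protocol on one mouse aged two to three weeks. If it depresses by around 20%, age is the likely explanation. If it doesn't, check the actual pulse timing, bath temperature and ACSF recipe. Keep an unstimulated second pathway if you can, because modest drift can hide or mimic LTD this small.

Paired pulses can recruit metabotropic glutamate receptors, so confirm block with 50 µM D-AP5 if you need NMDA receptor-dependent LTD. Should synaptic induction stay unreliable, 20 µM NMDA for three minutes is a useful fallback, while 50 to 100 µM DHPG for five to ten minutes gives the metabotropic form.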